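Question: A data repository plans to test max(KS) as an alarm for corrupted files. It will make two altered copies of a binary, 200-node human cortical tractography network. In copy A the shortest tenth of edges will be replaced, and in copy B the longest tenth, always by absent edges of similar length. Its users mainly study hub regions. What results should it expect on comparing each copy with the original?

Model answer: The alarm watches bulk statistics as a proxy for damage to specific elements. Any such proxy can rank faults in the wrong order, because the faults that reshape a distribution need not be those that change which elements occupy its top end.

Both copies keep their edge count and nearly the same lengths, leaving degree, clustering and betweenness to reveal the damage. Which copy fares worse is an empirical matter. Expect A to score worse, almost entirely through clustering, probably because the shortest edges belong to many triangles. Expect B to have the more altered hubs. A threshold set using A could thus pass the file that would mislead users more.

In human connectomes, max(KS) is more responsive to short-range than to long-range rewiring, so a pass says little about long tracts. The repository should establish the sizes on its own network, averaging about 30 rewiring runs. It should then add separate alarms for reduced recovery of edges beyond roughly 90 mm, for false edges in that band, and for falling degree rank correlation.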